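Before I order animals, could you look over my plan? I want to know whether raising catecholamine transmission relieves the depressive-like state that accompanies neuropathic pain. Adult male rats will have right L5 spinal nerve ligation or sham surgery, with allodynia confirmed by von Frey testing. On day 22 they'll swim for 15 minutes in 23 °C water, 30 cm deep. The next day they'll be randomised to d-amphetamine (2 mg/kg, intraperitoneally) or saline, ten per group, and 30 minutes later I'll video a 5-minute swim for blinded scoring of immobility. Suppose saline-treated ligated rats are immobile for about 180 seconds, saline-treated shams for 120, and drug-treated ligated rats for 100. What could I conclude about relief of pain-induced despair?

Let's start with what the video measures, which is time spent not moving. Anything that drives movement lowers that score. At 2 mg/kg, d-amphetamine is a strong locomotor stimulant in rats, and 30 minutes falls near its peak effect. We need only 80 extra seconds of activity to explain the result, well within what stimulation could produce. If the drug did nothing for mood, we'd still expect immobility to fall, quite possibly below the sham level. Blinded scoring can't separate those explanations.

We should also examine the 60-second gap between the saline groups. L5 ligation can make hindlimb movement uncomfortable or awkward, and amphetamine can be analgesic. That could contribute to both differences, although these rats generally swim adequately, so it's a less certain problem than stimulation.

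We could therefore conclude that ligation increases immobility and amphetamine reduces it, but not that pain-induced despair was relieved. Including amphetamine-treated shams helps, though a larger fall in ligated rats could simply reflect more room to fall.

Before ordering, we'd pilot open-field activity at the same interval and choose a dose, or a drug such as desipramine, that doesn't increase locomotion. We'd then run all four surgery and treatment groups, measure von Frey thresholds on drug, and add a measure less dependent on movement, such as sucrose preference with total intake recorded. Reversal of both deficits without hyperactivity would support an antidepressant-like effect, and the thresholds would show whether analgesia might account for it.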